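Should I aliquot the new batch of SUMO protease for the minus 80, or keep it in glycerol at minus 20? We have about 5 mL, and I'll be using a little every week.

Do both: keep a working tube in 50% glycerol at minus 20 and put the rest at minus 80. The working tube stays liquid, so weekly use involves no thawing, and the reserve should last a year or more.

1. Check the buffer. A typical one is 25 mM Tris pH 8, 150 to 250 mM NaCl and 1 mM DTT, which matters because this is a cysteine protease.
2. Take enough for two or three months and bring it to 50% glycerol. If it has none, mix gently with an equal volume of cold glycerol and label it with the halved concentration.
3. Split the rest into 100 to 250 µL aliquots with at least 10% glycerol, snap freeze them and store them at minus 80. Thaw one to make each new working stock.
4. Use a freezer without automatic defrost, and carry the working tube in a cold block.

If your minus 20 is unreliable, freeze single-use aliquots of 20 to 50 µL at minus 80 instead.

Before putting it away, run a quick digest of a known SUMO fusion at 1:100, 1:500 and 1:1000 enzyme to substrate for an hour at room temperature. Freeze some of that substrate too, so you can tell later whether a poor digest is due to the enzyme or your new protein.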